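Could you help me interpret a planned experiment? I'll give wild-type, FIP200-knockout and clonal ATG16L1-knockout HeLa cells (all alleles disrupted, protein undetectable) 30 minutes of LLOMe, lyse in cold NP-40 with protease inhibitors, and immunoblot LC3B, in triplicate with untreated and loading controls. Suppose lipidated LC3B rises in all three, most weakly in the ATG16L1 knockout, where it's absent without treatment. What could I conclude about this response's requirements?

The informative observation is the band in the ATG16L1 knockout, since ATG16L1 normally directs the ATG12–ATG5 conjugate to the membranes where LC3B is lipidated. Could that clone simply retain some function? A trace of truncated protein can escape an antibody, but it would need to support a clear response within 30 minutes while supporting no detectable basal lipidation. With all alleles disrupted, no detectable protein and no untreated LC3B-II, that is unlikely. There is also a ready mechanism for a real response: damaged lysosomes expose sphingomyelin, which recruits TECPR1, and TECPR1 can partner with ATG12–ATG5 in place of ATG16L1.

I also considered whether treatment and lysis could manufacture the band. LLOMe releases cathepsins, and a cleaved LC3B fragment might run near LC3B-II. However, NP-40 opens lysosomes in untreated samples too, and cold lysis with inhibitors limits proteolysis, so this is a much less likely explanation than lipidation. Incomplete extraction by NP-40 could change band strength, but would not create a band.

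Finally, LLOMe impairs lysosomal degradation, so some of the wild-type increase could reflect accumulation of LC3B-II that was being made anyway. That could inflate the difference between lines, but it is a poor explanation for rapid appearance in cells with essentially no basal lipidation.

You could reasonably conclude that LLOMe-induced LC3B lipidation does not strictly require FIP200, and so can occur without canonical autophagy initiation, and that a component also proceeds without ATG16L1. The weaker signal suggests that ATG16L1 contributes to the full response, although re-expressing it would be needed to separate that contribution from clonal variation. TECPR1 is the leading candidate for the remainder, which you could test by removing it in the ATG16L1 knockout. The blot alone does not identify that enzyme or the membrane involved, or show independence from ATG5 or ATG7.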